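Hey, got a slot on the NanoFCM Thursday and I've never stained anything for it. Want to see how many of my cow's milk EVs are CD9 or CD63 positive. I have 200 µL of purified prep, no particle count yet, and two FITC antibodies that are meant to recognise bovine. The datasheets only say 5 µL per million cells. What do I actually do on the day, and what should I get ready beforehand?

Count the prep first, then stain it, remove free antibody and dilute to read. Ignore the per-cell dose.

Beforehand, get 0.1 µm filtered PBS, a matched FITC isotype and small SEC columns, and confirm that the facility supplies concentration and size beads. Ask for a quick count before Thursday if possible. If casein wasn't removed during purification, its micelles will count as particles and lower your percentages.

On the day, run the beads and a PBS blank, then unstained prep at 1:10,000, adjusting until you get 2,000 to 12,000 events per minute. Dilute some stock to about 10^10 particles/mL.

Spin the antibodies at 17,000 g for 10 minutes to remove aggregates. For each antibody separately, since both are FITC, add 1 µL to 9 µL of vesicles, trying neat, 1:5 and 1:25 antibody. Incubate for an hour at room temperature in the dark. Include unstained, isotype and antibody-only tubes.

If time is short, skip the columns, dilute about 1:100 and record for a minute, using SEC only if free antibody raises the FITC baseline. Gate against unstained vesicles and use the lowest dose at which percent positive plateaus. A 1% Triton X-100 treatment should remove most positives.

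Small, crowded stains can undercount CD63 even at a plateau, though this may not hold for milk EVs. If CD63 looks low, stain the same number of vesicles in 100 µL at the same antibody concentration, clean up by SEC and see whether the percentage rises.

For the fraction carrying either marker, add a tube with both antibodies. If one shows nothing, check it on bovine cells before calling the vesicles negative.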